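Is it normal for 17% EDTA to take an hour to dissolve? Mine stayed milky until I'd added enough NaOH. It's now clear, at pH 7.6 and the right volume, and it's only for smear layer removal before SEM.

Yes, that is completely normal, and your solution is fine to use. EDTA dissolves poorly until the pH approaches neutral, and 17% is more than even the disodium salt will manage in water alone. It also pulls the pH down as it dissolves, so it stays milky until enough NaOH has gone in. A clear solution at pH 7.6 and the correct volume is just what you want, since the usual range for smear layer removal is about 7 to 8.

For root canals, about 5 mL over 1 minute is typical. For cut dentin surfaces, immerse for 1 minute with gentle agitation, extending to 2 or 3 minutes if a trial piece still shows plugged tubules. Keep the time the same across specimens, because prolonged exposure erodes dentin and widens the openings. If you also need the organic debris removed, follow with a brief rinse in 1 to 2.5% sodium hypochlorite, but leave that out if you want to see collagen or bacteria. Rinse thoroughly with distilled water before dehydration so that dried salts do not show up in your pictures.

Store it tightly capped at room temperature, preferably in plastic, where it will keep for months. To speed up the next batch, start with about 80% of the final water volume and add most of the NaOH you needed this time at the outset, then let it cool before adjusting the pH and topping up.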